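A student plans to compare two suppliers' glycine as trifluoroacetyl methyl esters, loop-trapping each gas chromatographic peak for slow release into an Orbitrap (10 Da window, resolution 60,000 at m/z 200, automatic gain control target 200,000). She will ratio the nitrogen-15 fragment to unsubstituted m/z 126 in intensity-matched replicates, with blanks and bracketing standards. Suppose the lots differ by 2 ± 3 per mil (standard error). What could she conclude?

Let's start with what this method needs. Orbitrap isotope ratio work is built around clean, small molecules giving an abundant fragment of known composition, with the rare isotopologue resolved from its neighbours. Supplier glycine suits it well. It is pure and plentiful, and m/z 126, CF3CONHCH2+, retains its only nitrogen. The derivatizing reagents add none, so the fragment represents the whole molecule's nitrogen.

Next we draw the peaks at m/z 127. The carbon-13 peak is roughly nine times the nitrogen-15 peak and sits 0.0063 Da above it. Could it leak in? Orbitrap resolution rises towards lower mass, so 60,000 at m/z 200 becomes about 75,000 here. That gives a peak width near 0.0017 Da, putting them almost four widths apart. Ion interactions can pull close peaks together in a crowded trap, but a target of 200,000 is moderate, and these two peaks hold only a few percent of the ions. Merging is unlikely and would be visible in the spectra. Any smaller bias would have to differ between the lots, which is hard to arrange with the same compound at matched intensity.

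We might also worry that chromatography or incomplete derivatization fractionates nitrogen. Trapping the whole peak mixes its early and late portions, and two pure glycines prepared identically should react alike. Any remaining difference is probably small against 3‰, and the bracketing standards cover instrumental drift.

So we take the result at face value: she has detected no difference in δ15N between the lots. The approximate 95% interval is −4 to +8‰, somewhat wider if she has few replicates. That argues against a difference of 10‰ or more, but doesn't show that the lots are identical or share a source, since commercial glycines can differ by just a few per mil. Resolving a true 2‰ difference would need a standard error of roughly 0.7‰, meaning about twenty times the data, or elemental-analyser isotope ratio mass spectrometry.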